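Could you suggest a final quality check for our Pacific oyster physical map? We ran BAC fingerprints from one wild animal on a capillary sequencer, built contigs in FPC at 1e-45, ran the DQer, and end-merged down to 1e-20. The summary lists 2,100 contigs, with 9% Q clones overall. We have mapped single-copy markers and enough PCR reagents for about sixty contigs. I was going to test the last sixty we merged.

Unrelated regions can share enough bands to join during the initial build. These chimeras can survive DQing, questionable (Q) clones included, and often withstand 1e-60, so testing merges misses them. Rank contigs by Q clones divided by total clones, starting above roughly 20%. Test markers on several clones from each part. Split where at least two clones anchor to one linkage group and two others to another, never on Q fraction alone. Results vary between labs, so check that your high-Q picks fail more often than randomly chosen low-Q contigs.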